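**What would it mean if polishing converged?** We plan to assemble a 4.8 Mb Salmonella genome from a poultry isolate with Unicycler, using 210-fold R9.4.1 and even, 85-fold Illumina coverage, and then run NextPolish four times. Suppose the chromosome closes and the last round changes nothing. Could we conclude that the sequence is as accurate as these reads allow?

**Best answer:** You would be letting a tool certify its own work. Any corrector falls silent when it runs out of errors it can detect, whether or not others remain.

NextPolish sees only what your short reads reveal, and they probably miss mistakes inside repeats. You could converge with several dozen errors and wrongly call that the limit of the data.

The same reads can get you to about six if medaka goes before NextPolish. Medaka pushes the count into the thousands, but it probably repairs stubborn sites while adding mostly easy homopolymer indels. Run it once on the Unicycler output, with the model for your basecaller, and then do your four rounds. Before making any claim about accuracy, compare the final sequences made with and without medaka, and examine their disagreements in both read sets.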